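The lamps in a scanner room can be dark and still give off radio noise, probably because their electronics remain powered. That matters when imaging the faint signal of deuterium. Flicking the wall switch may change little, making the lighting seem innocent. The revealing comparison is with the circuit breaker off.

Many experiments contain such a switch, which removes the obvious sign of an activity while leaving enough behind to affect the result.

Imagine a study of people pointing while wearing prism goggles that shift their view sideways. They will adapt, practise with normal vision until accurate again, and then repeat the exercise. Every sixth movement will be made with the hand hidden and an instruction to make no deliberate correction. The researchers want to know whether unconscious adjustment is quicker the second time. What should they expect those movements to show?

The instruction is their wall switch, and deliberate correction is the circuit that may stay live. In related tasks with rotated computer cursors, people remember where to aim and do so much earlier on a second encounter. A little of that larger correction probably slips into the test movements. If prism wearers behave similarly, expect an early gain that fades as the two rounds converge.

Such a gain could appear even if unconscious adjustment were unchanged or weaker. To check, the researchers need a version without repeated switching. They should have people report their intended aim before every movement in both rounds, subtract it from where they point, and finish each round with a sustained block of direct, unseen pointing. Cursor tasks also show that normal-feedback practice dampens later adaptation, so any decline should be judged against first-time wearers given the same amount of that practice.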